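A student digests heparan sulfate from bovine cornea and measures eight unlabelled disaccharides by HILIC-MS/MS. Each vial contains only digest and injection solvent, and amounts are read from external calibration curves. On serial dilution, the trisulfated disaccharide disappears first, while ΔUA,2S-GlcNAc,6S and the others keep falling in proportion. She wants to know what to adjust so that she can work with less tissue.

**1. How do such dropouts arise?**

Either the signal becomes too weak or background covers it. A structural-analogue internal standard, spiked at a constant level, can supply that background for the analyte it most resembles.

**2. Could an internal standard be responsible here?

No. She calibrates externally and adds none, so the usual reading of poor signal or recovery stands.

**3. What should she do next?

She should inject dilute trisulfated standard and look for sulfate loss and adducts, softening the source or reducing salts accordingly. She should then test for adsorption and matrix suppression.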